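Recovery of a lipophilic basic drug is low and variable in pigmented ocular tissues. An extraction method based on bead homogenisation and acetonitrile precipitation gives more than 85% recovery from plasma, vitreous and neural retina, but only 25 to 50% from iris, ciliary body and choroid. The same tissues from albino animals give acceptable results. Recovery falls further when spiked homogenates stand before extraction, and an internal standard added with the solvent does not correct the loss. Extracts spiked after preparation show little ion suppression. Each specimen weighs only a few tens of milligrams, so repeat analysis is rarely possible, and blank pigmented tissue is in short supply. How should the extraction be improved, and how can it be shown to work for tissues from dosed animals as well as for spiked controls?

This is almost certainly melanin binding, given the albino results and the loss on standing. Acetonitrile precipitates the pigment with drug attached, and the internal standard arrives too late to share that loss. The extraction must disrupt both ionic and hydrophobic interactions.

Add a stable isotope labelled internal standard to the homogenate and let it equilibrate. Then try 10 to 20 volumes of 70 to 80% methanol containing 1 to 2% formic acid and about 100 mM ammonium formate. Bead mill, sonicate for 15 minutes and centrifuge, then extract the pellet twice more and pool. Compare this with methanol containing 2 to 5% ammonia solution, which reduces the drug's charge. If neither works, digest in about 1 M sodium hydroxide at 60 °C and extract into methyl tert-butyl ether, provided the drug survives. Check stability and ion suppression under the chosen conditions.

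To conserve blanks, screen with albino homogenate plus Sepia melanin, or pigmented abattoir tissue. Let spikes stand until recovery by the old method stops falling, with an albino control to reveal degradation, because fresh spikes flatter the method. Confirm at low and high concentrations in the study species, since fractional binding is often greatest at low levels.

Spikes alone cannot establish recovery from dosed animals. Pool spare incurred tissue, keeping early and late times separate, and split the homogenates between the new method and exhaustive digestion. Assay successive extracts and the digested final pellet separately. Agreement within about 15 to 20%, with under 5 to 10% left in the pellet, is persuasive. If tissue from a radiolabel study exists, extract and pellet counts provide the strongest evidence and can flag covalent binding.

For routine runs, use surrogate matrix calibrators once aged pigmented QCs show equivalent accuracy. Extract only half of each homogenate, mixing immediately before sampling because pigment settles, and freeze the remainder and the pellets.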